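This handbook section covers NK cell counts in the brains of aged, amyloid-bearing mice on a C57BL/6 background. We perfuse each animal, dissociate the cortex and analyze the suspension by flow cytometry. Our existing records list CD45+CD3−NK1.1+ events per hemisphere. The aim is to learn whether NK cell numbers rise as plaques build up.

NK1.1 is not always confined to lymphocytes. In symptomatic SOD1-G93A cord, it can appear on microglia and CD45-high F4/80+ myeloid cells, and raised microglial Klrb1c points to true expression. More events in our gate therefore need not mean more innate lymphocytes. Support is limited to that model and reports conflict, so test this in cortex.

1. Assign lineage first, because this could change the whole conclusion. Among live cells, separate CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidates.
2. Remove F4/80+ cells from the candidates, since bright CD45 also occurs on myeloid cells. Do not exclude on CD11b, which mature NK cells carry.
3. Read NK1.1 against each compartment's own background, because autofluorescence differs.
4. Record nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells as NK cells. Include CD49a to distinguish type 1 innate lymphoid cells.
5. Multiply each compartment's count by its positive fraction and compare with age-matched controls, to locate the increase.
6. Stain sections for NKp46 alongside spleen, and assay Klrb1c in sorted microglia, for independent confirmation.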